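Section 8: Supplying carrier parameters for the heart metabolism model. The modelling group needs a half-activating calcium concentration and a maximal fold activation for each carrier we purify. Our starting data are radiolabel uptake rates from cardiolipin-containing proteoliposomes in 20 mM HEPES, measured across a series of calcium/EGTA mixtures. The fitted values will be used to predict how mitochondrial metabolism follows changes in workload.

1. Repeat the series with about 1.5 mM free Mg²⁺ present from reconstitution through washing. Otherwise, chelation can disable anionic vesicles in low salt, and their recovery with calcium resembles activation.
2. Recalculate total magnesium and readjust pH for every mixture, because calcium displaces magnesium and protons from EGTA.
3. Assay a construct lacking the sensor in parallel. A similar response means the sensor is not responsible.
4. Supply activation parameters only if the wild type responds while that construct and a folded binding-site mutant do not. Otherwise, the model could inherit a nonexistent switch.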